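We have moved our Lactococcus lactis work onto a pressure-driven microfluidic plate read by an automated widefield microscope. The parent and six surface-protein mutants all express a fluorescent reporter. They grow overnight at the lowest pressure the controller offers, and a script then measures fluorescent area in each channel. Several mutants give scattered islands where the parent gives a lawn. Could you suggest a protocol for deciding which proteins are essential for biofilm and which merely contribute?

Taken directly, those areas could put an essential protein in the "merely contributes" group. The script counts settled chains and loose aggregates along with attached cells, and your lowest pressure may not clear them. If half of a mutant's signal were loose, its apparent coverage would be double the true value, however many wells you ran.

The key change is an identical, faster flush of every channel before the final images.

1. Convert pressure to flow using the plate's calibration. Estimate wall shear as 6μQ/(wh²), where μ is viscosity, Q is flow, w is width and h is depth. Depth matters greatly, so do not borrow a rate from another device.
2. In spare parent channels, raise the pressure in stages. Select a flow and duration at which moving cells vanish and coverage stops falling while the lawn stays whole.
3. Store stage positions in the experimental channels and image the reporter.
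4. Flush them all with complete medium at growth temperature. Log the time and ml/h, and check that no channel is blocked.
5. Image the stored positions with unchanged exposure and threshold. Divide final by initial area for the retained fraction, and compare strains by final area.
6. Return to growth flow and add SYTO 9 with propidium iodide. Measure retained coverage and its membrane-damaged share, and look for filaments, which suggest blocked division.
7. Confirm that the parent lawn survived, each mutant grows in suspension in this medium, and restoring each gene restores a lawn that resists the flush.

Mutants that keep viable islands form reduced biofilm. Those swept clean showed no firm attachment under these conditions. Report their initial images too, because flushing can strip real but delicate biofilm.

The evidence for this approach is qualitative, and the size of the bias is unknown. Your retained fractions will show how much each score depended on easily removed cells.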